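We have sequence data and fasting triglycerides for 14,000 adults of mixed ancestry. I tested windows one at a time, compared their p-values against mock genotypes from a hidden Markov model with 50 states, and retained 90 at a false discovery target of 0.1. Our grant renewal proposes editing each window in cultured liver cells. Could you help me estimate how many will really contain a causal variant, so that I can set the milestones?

Do not promise 81 yet. Your mock genotypes are hidden Markov model knockoffs, which can exceed the error target with marginal p-values, for common as well as rare variants. A plausible reason is that they carry too little of the correlation through which null windows absorb causal signal. I would rebuild the list as follows.

1. Group tightly linked variants and interpret each group as a unit.
2. Make sequential regression knockoffs, which is the main change. Regress each dosage in turn on nearby correlated variants outside its group and any knockoffs already made for them. Add permuted residuals to the fitted values.
3. Produce five sets jointly. This steadies selection and lowers the minimum number of discoveries at your target from ten to two.
4. Calculate T = −log10(p) identically for real and knockoff windows, adjusting for ancestry principal components.
5. Give each window a margin equal to its highest T minus the median of its other five. Among margins of at least t, count real winners R and knockoff winners K. Retain the real winners at the smallest t with (1 + K)/(5 × max(1, R)) ≤ 0.1.
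6. Confirm that correlations between variants in different groups survive replacing one with its knockoff.
7. Validate generator and score together. Simulate hundreds of traits with known causal variants and realistic effects on your genotypes, run everything, and average the fraction of retained windows with no causal variant. Empty lists count as zero. Repeat at several distance tolerances, because an edit beside a true locus may miss it. Shuffling triglyceride values would remove the very signal that causes the problem.

If calibration holds, base your milestones on roughly 90% of the new list, allowing separately for assay failures. If you must keep the original list, use its simulated error rate, or tell reviewers that 0.1 is nominal and may be optimistic.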